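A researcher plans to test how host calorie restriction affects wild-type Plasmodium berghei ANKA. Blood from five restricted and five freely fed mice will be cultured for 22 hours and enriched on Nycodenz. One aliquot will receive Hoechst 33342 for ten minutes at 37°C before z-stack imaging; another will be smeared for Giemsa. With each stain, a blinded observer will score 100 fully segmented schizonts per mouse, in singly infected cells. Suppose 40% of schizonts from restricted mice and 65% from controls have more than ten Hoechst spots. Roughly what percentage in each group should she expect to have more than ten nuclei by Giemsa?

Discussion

The conversion depends on whether a Hoechst spot and a Giemsa nucleus represent the same object in comparable cells. In a fully segmented schizont, nuclear division has finished and each merozoite carries one compact nucleus. Both stains mark that structure. Lobed or still dividing nuclei could confuse counts at earlier stages, and two parasites sharing a cell could inflate them, but the scoring rules exclude both cases.

Next comes the possibility of extra or missing spots. Mitochondrial and apicoplast DNA are too faint to pass for nuclei, and haemozoin is distinguishable from chromatin. Hoechst 33342 enters live parasites readily, so ten minutes at 37°C should suffice. Crowded nuclei can overlap, but z-stacks separate them in depth, while smearing spreads them sideways. Occasional miscounts could move cells across the boundary between ten and eleven, without implying a large shift in one direction.

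Selection during handling is the last candidate. P. berghei schizonts generally remain unruptured in static culture, allowing mature forms to accumulate by 22 hours. Nycodenz might favour some of them, but both aliquots are taken after enrichment and inherit the same selection. Smearing may burst a few cells, although it would have to remove large or small schizonts quite preferentially to change the proportions much. Nothing stated points to that.

With 500 schizonts per group, counting error gives a standard error of about two percentage points for each estimate, or three for the difference between stains. Variation among mice largely drops out of that comparison because the same animals supply both aliquots.

She should expect about 40% in restricted mice and 65% in freely fed controls by Giemsa. Agreement within roughly six points is likely, and the gap between diets should very probably persist.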